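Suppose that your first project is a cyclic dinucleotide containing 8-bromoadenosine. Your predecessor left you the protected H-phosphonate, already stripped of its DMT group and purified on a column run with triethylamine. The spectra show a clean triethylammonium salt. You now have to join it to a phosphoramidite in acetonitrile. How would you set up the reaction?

The counterion is what a nucleotide chemist would spot. An isolated triethylammonium salt may sit almost undissolved in acetonitrile. You can add more pyridinium trifluoroacetate, or reach for ethylthiotetrazole, and still get poor coupling because your nucleoside is lying on the bottom of the flask.

So run the detritylation treatment, even with nothing to detritylate, as long as your other protecting groups allow it. For one millimole, use 12 mL of dichloromethane, ten equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Stir for ten minutes, add eighteen equivalents of pyridine, and evaporate. Co-evaporate three times with dry acetonitrile, and resist purifying anything.

Now watch whether the residue dissolves in 2.5 mL of dry acetonitrile. Only when it does should you add 1.3 equivalents of amidite, bringing the volume to 10 mL. Allow ten minutes before oxidizing.

Where is the activator? It is probably the pyridinium dichloroacetate you left behind. Experience here is limited, and I cannot tell you how much yield you will gain. Running small treated and untreated portions will answer that for your compound.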